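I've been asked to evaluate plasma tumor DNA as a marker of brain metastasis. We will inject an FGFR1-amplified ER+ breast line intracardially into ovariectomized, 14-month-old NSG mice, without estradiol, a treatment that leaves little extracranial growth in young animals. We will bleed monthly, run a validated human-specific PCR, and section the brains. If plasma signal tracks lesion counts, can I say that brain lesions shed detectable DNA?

Contamination with mouse DNA is the obvious worry, but the assay's species specificity deals with that.

What bothers me more is that I'm assigning a pooled signal to one source because the other sources are silent in different animals. A restriction on growth may belong to the host as much as to the cells, and needn't travel with them. Blood samples the whole mouse. If these older bodies carry tumors that grow alongside the brain lesions, I could get a fine correlation and greatly overrate the assay's sensitivity to brain disease.

And I should expect such tumors. Aged mice can support ER+ metastases inside and outside the brain without estradiol, ovaries or no ovaries, although the reason is unknown. So the correlation alone won't justify the claim. I'll use luciferase-tagged cells, image head and body separately at each bleed, set humane limits for systemic burden, and examine organs ex vivo before attributing any animal's plasma DNA to its brain.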